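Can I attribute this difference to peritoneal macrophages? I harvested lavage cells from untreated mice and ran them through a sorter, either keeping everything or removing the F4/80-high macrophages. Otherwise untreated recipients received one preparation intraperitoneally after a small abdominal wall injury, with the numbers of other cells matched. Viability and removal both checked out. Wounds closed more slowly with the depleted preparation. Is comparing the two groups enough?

Yes, that comparison answers your question. Attribution becomes difficult when macrophages are depleted by injecting clodronate liposomes, because even small intraperitoneal doses reach the blood and kill Kupffer cells, whose replacements later conceal the loss. You removed the cells in a sorter, so neither donors nor recipients received a depleting agent that could reach another organ.

Compare wound closure as planned, treating each recipient as one observation and accounting for donor batch. Report the difference with its confidence interval, and conclude that including macrophages in the transfer improved healing.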